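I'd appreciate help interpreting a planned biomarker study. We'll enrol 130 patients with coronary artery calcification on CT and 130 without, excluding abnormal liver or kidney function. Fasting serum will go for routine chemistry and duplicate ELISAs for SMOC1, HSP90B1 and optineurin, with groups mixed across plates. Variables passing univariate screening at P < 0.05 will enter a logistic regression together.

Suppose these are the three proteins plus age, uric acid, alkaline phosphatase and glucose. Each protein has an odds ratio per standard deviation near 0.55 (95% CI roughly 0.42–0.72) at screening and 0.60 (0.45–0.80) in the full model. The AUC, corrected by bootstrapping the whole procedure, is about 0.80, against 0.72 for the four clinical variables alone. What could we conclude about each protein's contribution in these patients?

Let's first ask whether the three proteins could be carrying the same information, or standing in for age or glucose. Strong correlation would make their separate coefficients unstable, and we would see much wider intervals, probably with large shifts in the odds ratios, when they entered together.

Working back from the intervals, the standard error of each log odds ratio is roughly 0.14 alone and 0.15 in the full model. That is only about a 7% increase, whereas troublesome collinearity would roughly double it or worse. The odds ratios move only from 0.55 to 0.60, retaining about 85% of the log effect. So the overlap is modest.

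Could screening have flattered the model? Selection mainly inflates borderline findings, and these proteins sit more than four standard errors from zero at screening. We also have 130 cases for seven predictors, and bootstrapping the whole procedure already accounts for selection in the AUC.

We can therefore conclude that each protein is inversely associated with calcification in these patients, independently of the other two and the four clinical variables. One standard deviation more of any one corresponds to about 40% lower odds, with a plausible range of 20–55%. Together they improve discrimination from about 0.72 to 0.80. Their contributions look similar, so we can't rank them, and assigning each a share of the AUC gain would require dropping it and refitting. These are associations with existing calcification, which don't establish that the proteins protect arteries.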